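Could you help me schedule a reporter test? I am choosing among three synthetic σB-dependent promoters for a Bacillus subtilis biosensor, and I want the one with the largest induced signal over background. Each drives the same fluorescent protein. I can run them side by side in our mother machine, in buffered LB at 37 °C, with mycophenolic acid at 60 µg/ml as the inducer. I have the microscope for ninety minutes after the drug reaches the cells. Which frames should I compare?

Book an overnight session, because at ninety minutes you would largely be ranking promoter leakiness. Your inducer needs about 190 minutes to produce half-maximal fluorescence, after which the signal climbs to a lasting plateau. Your slot would suit 40 µM CCCP, whose passing response is halfway up in about 20 minutes.

Image every 10 minutes for at least ten hours. Find where all three curves have flattened above 90% of their own rise. Expect roughly six to eight hours, though that is an extrapolation your curves must confirm. Average five frames there, subtract each construct's uninduced signal and rank the differences.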